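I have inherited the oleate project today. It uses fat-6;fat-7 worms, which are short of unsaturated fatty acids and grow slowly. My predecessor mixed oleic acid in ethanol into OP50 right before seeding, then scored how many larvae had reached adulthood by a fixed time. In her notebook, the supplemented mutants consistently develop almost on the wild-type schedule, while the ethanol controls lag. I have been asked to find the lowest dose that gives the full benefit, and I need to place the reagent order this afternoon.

Do I need anything other than the same oleic acid? Adding a free fatty acid at seeding can produce a false negative, as it can with arachidonate in dauer assays. If her supplemented worms had stayed slow, I would order the methyl ester before concluding anything. But they respond, and do so consistently. Enough of this acid evidently gets in for this phenotype, and changing its form would only break the link with her records. I will reorder the same product.

I will take her dose as the reference, add one level at twice that, and run four twofold dilutions below it. For each level, stock volume equals target concentration times agar volume divided by stock concentration. I will top up with ethanol so that every plate gets equal solvent, and include vehicle-only mutants and wild type.

Then I will seed immediately, add synchronized larvae and score blind at her time point, repeating on separate days. The lowest dose on the plateau of the response curve will become our working concentration.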